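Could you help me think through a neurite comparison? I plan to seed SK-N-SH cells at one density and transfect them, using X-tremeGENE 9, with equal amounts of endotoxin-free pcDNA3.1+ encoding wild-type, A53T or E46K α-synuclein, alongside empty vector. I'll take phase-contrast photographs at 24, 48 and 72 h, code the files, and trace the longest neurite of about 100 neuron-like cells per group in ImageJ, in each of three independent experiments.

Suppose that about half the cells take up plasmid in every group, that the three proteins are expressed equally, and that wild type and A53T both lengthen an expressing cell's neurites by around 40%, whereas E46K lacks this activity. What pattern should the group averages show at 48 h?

I'll start with what the photographs sample. Phase contrast doesn't reveal which cells took up plasmid, so each average will mix expressing and non-expressing cells. If the usual longest neurite has length L, half the cells in the wild-type and A53T wells will average 1.4L and half will remain at L, giving 1.2L overall.

I wonder whether choosing neuron-like cells could distort that mixture, since SK-N-SH cultures contain both neuroblastic and flat, substrate-adherent cells. If these took up plasmid very differently, the expressing fraction among the traced cells might not be half. Still, it would have to drop to a quarter just to halve the gain to 10%, and nothing here suggests such a skew. Any preference in uptake should also be shared across the plasmids, so it would alter the size of the effect while preserving the pattern. Selecting by cell body shape, without a minimum neurite length, keeps the sampling from favouring responders.

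I also ask whether α-synuclein toxicity could remove expressing cells or shorten their neurites. Losing half of those cells would leave them as a third of the population and reduce the gain to about 13%. That would be heavy killing for only 48 h of transient expression, and I have no particular reason to expect it. The stress of transfection itself is matched by the empty vector.

At 48 h, then, I'd expect wild type and A53T to be similar to each other and about 20% above empty vector, with E46K at about the empty-vector level. If the control averaged 30 μm, for example, wild type and A53T would each average roughly 36 μm and E46K roughly 30 μm. The two active groups should also have somewhat broader length distributions, because only half their cells carry the 40% increase.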